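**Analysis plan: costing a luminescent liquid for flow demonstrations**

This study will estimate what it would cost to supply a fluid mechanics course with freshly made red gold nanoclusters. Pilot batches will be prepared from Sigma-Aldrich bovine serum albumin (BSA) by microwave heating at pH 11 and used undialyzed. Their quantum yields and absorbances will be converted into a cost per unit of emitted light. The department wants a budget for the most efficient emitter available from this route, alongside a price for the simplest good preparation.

**Origin of the data.** Quantum yield is the fraction of absorbed photons re-emitted, and for these clusters it depends on the albumin in which they grow. Non-defatted ≥96% BSA produces a value roughly 30% beneath that of non-defatted ≥98% BSA. Supplementing defatted BSA with palmitic acid raises its value by about a quarter and gives the highest yield. Pairing the cheapest albumin's price with a yield from another grade would therefore misstate the cost.

**Formulations.** The main formulation will be defatted ≥98% BSA with six equivalents of palmitic acid. The simple alternative will be non-defatted ≥98% BSA as supplied. Each will be made in triplicate.

**Preparation and measurement.**

1. Aqueous reagents will be dissolved in deoxygenated deionized water.
2. BSA (1 mL, 40 mg/mL) and chloroauric acid (1 mL, 10 mM) will be stirred vigorously for 90 seconds.
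3. Sodium hydroxide (0.2 mL, 1 M) will follow, with a further 90 seconds of stirring.
4. Mixtures will receive 10 seconds at 150 W. The defatted batches will then immediately receive 62 µL of ethanolic palmitic acid (15 mg/mL).
5. All batches will rest for 20 minutes at room temperature before storage at 4 °C.
6. On day four, samples at 1 mg/mL protein will be excited at 280 nm and their 650 nm band compared with tryptophan.

**Calculation.** Yield will be Φ = 0.12 × (I/Iref) × (Aref/A), where I is integrated emission corrected for detector response and inner filtering, A is absorbance at 280 nm, and "ref" denotes aqueous tryptophan. Relative cost per unit of light will be batch cost divided by ΦAV, where V is the batch volume at the measurement dilution. Each formulation will keep its own price and yield, without pooling.

**Decision.** The budget will be based on defatted ≥98% BSA with palmitic acid, with non-defatted ≥98% BSA quoted as the additive-free option.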